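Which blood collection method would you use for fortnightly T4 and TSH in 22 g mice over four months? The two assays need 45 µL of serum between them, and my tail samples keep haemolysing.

I'd use the lateral saphenous vein, alternating legs, with the mouse awake. Take 110 to 120 µL of blood, which should give 50 to 55 µL of serum. That is about 7 to 8% of blood volume, within the usual 10% fortnightly limit, but check that your 45 µL includes duplicates.

Warm the mouse for a few minutes, clip the leg and apply a thin film of petroleum jelly so the blood beads. Puncture with a 25 gauge needle, let the drops run into a plain capillary collection tube, then press until the bleeding stops. Sample at the same time of day, monitor weight and check haematocrit occasionally.

Your haemolysis most likely comes from milking the tail, so avoid squeezing or scraping at any site, and let any alcohol dry. Allow 30 minutes for clotting, spin at 2,000 g for ten minutes and freeze the serum in one aliquot per assay. Small gel separator tubes help you recover more.

If saphenous flow is too slow, facial vein puncture with a 4 mm lancet is quicker and usually gives clean serum, though it is easier to overshoot the volume. A tail vein nick also works if the mouse is warm enough to bleed freely.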